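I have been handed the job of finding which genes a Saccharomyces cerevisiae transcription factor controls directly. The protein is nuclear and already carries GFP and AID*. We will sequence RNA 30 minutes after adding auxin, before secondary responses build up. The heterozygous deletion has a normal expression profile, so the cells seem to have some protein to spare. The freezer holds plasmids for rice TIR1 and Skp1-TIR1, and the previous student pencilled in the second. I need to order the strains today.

I will use plain TIR1 under a medium-strength promoter. Attaching Skp1 sounds faster, and helps in fission yeast, but in budding yeast it can stretch nuclear clearance from roughly twenty minutes to two hours. With the factor still present, real targets would look unresponsive. My price is perhaps a third of the protein lost before auxin, which the fusion would have spared. These estimates rest on limited reporter work, so before sequencing I will compare starting fluorescence with the same tagged strain lacking a receptor, then read it every few minutes after auxin.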